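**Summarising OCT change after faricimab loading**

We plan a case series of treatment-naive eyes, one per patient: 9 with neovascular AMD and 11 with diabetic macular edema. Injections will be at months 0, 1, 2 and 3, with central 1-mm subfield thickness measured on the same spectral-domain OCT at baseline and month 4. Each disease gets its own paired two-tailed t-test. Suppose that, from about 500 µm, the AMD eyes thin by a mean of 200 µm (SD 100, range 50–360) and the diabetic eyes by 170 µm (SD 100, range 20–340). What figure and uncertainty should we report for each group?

OCT thickness is the distance between two segmented retinal boundaries, so it responds to fluid, tissue and boundary placement. Segmentation or centring errors could mimic thinning, especially around pigment epithelial detachments in AMD. However, repeatability on one instrument is roughly 10–20 µm, and explaining these means would require large errors in the same direction across most eyes.

Without any drug effect, eyes selected when swollen could still thin through regression to the mean. That might contribute some tens of micrometres, but untreated disease would generally persist or fluctuate. Thinning in every eye, averaging 34–40%, is unlikely to arise that way.

With one eye per patient and no extreme values apparent, paired t intervals are appropriate. Taking the SDs as those of the within-eye changes, the standard errors are 100/√9 = 33.3 µm and 100/√11 = 30.2 µm, with t multipliers of 2.306 and 2.228.

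The report should give a mean reduction at month 4 of 200 µm for neovascular AMD (95% CI 123–277, SD 100, n = 9, p ≈ 0.0003) and 170 µm for diabetic macular edema (95% CI 103–237, SD 100, n = 11, p ≈ 0.0002), described as change from baseline after faricimab loading.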